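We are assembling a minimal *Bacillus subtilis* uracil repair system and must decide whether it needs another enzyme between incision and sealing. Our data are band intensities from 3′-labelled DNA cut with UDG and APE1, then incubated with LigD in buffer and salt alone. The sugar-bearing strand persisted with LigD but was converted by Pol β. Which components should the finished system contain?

Incision leaves a one-nucleotide gap. Endpoint gels suggest that LigD, unlike Pol β, removes the sugar only after filling it. Therefore:

Released fraction ≈ fraction filled × fraction of filled DNA processed.

Without metal and nucleotide, the first factor is zero, so your result says nothing about the second. Raise it with 0.6 mM MnCl₂ and 10 µM templated dNTP or NTP, or set it to one using a pre-filled nick with a dangling sugar phosphate. Count 5′-phosphate, adenylated and alkali-resistant ligated strands as released. If release clearly exceeds the blank, try the system without another lyase.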